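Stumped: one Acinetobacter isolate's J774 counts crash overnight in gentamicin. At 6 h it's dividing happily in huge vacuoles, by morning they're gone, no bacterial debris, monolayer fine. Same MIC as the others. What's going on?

My bet is that it's getting out of the cells alive and being killed by the gentamicin. Some clinical Acinetobacter isolates multiply in spacious vacuoles and then escape, which would explain the empty cells and lack of debris. The monolayer can look fine if exit spares the host, or if only a few cells burst and growing J774s fill the gaps. A matching MIC just means it's equally vulnerable once outside.

To check, keep separate wells in gentamicin for several time points from 6 h on, and include a well-behaved isolate. Before each harvest, wash twice, plate the last wash as a baseline, and add antibiotic-free medium for up to two hours. Then plate the whole supernatant and cell lysate separately. A rising share of bacteria in the medium as the vacuoles vanish would support escape. Extracellular growth can masquerade as release, so don't leave the drug out overnight. Plate cell-free supernatant from each isolate at intervals, since optical density can miss early divisions, and shorten the window if counts rise. Twenty minutes may be enough to detect release.

Overnight time-lapse imaging with propidium iodide, every 10 to 15 minutes, is the best follow-up and saves you a night in the lab. It should show whether the cells survive release, burst or detach. If the bacteria instead stall and fade inside intact vacuoles, suspect gentamicin accumulating there or late macrophage killing. Rescue by a lower gentamicin dose would point to the drug.

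Meanwhile, compare replication at 2 to 6 h, and don't score the overnight drop as clearance.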